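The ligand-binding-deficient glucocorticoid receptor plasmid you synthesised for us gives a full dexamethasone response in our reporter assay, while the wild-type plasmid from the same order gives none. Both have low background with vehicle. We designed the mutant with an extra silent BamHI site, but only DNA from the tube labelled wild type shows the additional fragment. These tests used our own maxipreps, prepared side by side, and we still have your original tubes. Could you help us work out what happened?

The two plasmids have almost certainly been swapped. The DNA labelled wild type carries the mutant's BamHI marker and fails to respond, while the DNA labelled mutant behaves like wild type. Your assay appears to be working. What these results cannot tell us is whether the swap happened during your transformations and maxipreps or here before shipping.

The original tubes will settle that. Digest about 200 ng from each with BamHI and run them beside digests of both maxipreps, with an uncut control. If DNA is scarce, amplify across the marker and digest the product, or retransform each original separately and test two or three colonies. Please photograph the labels and keep some of each original.

If the extra fragment comes from our tube labelled mutant, the originals are correct and the exchange happened afterwards, which is easily done with plates, flasks or columns handled side by side. If it comes from our tube labelled wild type, the error most likely lies with us. In that case, send us the order number, gel image and photographs so that we can trace the records and put it right. Check the names against the sequences in the order file too, since transposed entries would give the same result. If either original gives a mixed pattern, repeat with fresh enzyme to exclude partial digestion, then test single colonies.

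Either way, you can probably keep both maxipreps. Send them for whole-plasmid sequencing, which usually takes a few days and confirms the binding mutation itself as well as the marker. If each cleanly matches the opposite design, relabel them and carry on. If either is mixed or has other changes, prepare it again from a sequenced single colony.

Your existing reporter data should be usable once the identities are confirmed and the correction is recorded. Remember to check any glycerol stocks, shared aliquots and cell lines made from these plasmids, as they may carry the same swap.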